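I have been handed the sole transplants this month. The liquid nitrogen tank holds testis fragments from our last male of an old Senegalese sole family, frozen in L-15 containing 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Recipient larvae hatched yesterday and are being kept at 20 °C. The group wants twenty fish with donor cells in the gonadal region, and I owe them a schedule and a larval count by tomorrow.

My instinct is to start as soon as I can get a needle in, before immunity develops. That could cost me over half my positives, though. Sole take these cells best when metamorphosis is just starting. I can hope for about a quarter then, but only a tenth or so at most if I go much earlier or later. Perhaps the gonad is receptive only briefly, although that is unproven.

So the date matters most. Onset comes around day 10 at 22 °C, and my tank is cooler. I will look for hatchery records, and meanwhile pencil in 220 / 20 = 11 days after hatching. Since that rule is untested, I will look at larvae every morning from day 8. I want fish near 5.2 mm that are beginning to transform. I will keep those with an eye starting to shift and pass over any that have fully settled.

How many do I need? Injections equal positives wanted / (survival × 0.27). Guessing 70% survival gives 20 / (0.70 × 0.27), or 106. I will ask for 135, plus controls.

Nothing gets thawed until the larvae look right. Then I will dissociate the fragments and stain the cells with PKH26. Each larva gets one minute in seawater with 75 mg/L MS-222, followed by about 13 nL into the peritoneal cavity from a needle ground to a 40–60 µm opening. I will split them among three tanks at about 20 °C and keep uninjected siblings beside them.

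Three weeks on, I will divide the fish with labelled cells in the gonadal region by the total I examine. Survival goes in its own column, and the siblings will show me ordinary losses and autofluorescence.

I should warn the group that labelled cells do not guarantee donor gametes. The timing also rests on little evidence, so I would like to try adjacent days with less precious tissue.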